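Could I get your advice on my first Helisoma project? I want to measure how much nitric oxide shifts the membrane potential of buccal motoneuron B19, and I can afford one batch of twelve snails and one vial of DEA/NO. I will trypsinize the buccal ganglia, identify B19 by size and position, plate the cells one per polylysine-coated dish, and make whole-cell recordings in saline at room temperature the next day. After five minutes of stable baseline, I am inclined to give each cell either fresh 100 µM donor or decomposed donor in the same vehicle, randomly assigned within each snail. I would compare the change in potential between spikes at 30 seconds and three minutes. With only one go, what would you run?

Your comparison should isolate nitric oxide well. Decomposed donor accounts for the vehicle, the breakdown products and the disturbance of adding solution, while randomizing within snails spreads animal differences across both treatments. With two B19 cells per snail you have at most 24, and you will lose some, but measuring each against its own baseline gives you a reasonable chance of resolving a few millivolts. Misidentification is a smaller worry for a large, consistently placed cell, and overnight culture allows recovery from trypsin.

Whole-cell dialysis could weaken a response that runs through cyclic GMP. I can't exclude that, but a large soma and a short recording limit the risk, and I would not learn perforated patching on your only batch. Changes in firing could also affect the potential between spikes, though that is part of the response you have chosen to measure. Your timing is sensible, since DEA/NO has a half-life of roughly a quarter of an hour in neutral saline at room temperature and will be releasing at both readings.

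What concerns me more is whether the fresh and decomposed solutions will really differ. Your one vial has to last across recording days, and a stock made in water or saline would decay, leaving you comparing spent donor with spent donor. Conversely, an alkaline stock simply left on the bench may stay active and spoil the control. Either mistake would look like an unresponsive neuron.

I would run your design, taking care over the donor. Dissolve it in ice-cold 10 mM NaOH, freeze single-use aliquots at −80 °C, and dilute each into buffered saline immediately before application. Make the control from the same stock, diluted identically into saline and left loosely capped at room temperature for a day, so that it is exhausted and carries the same vehicle.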